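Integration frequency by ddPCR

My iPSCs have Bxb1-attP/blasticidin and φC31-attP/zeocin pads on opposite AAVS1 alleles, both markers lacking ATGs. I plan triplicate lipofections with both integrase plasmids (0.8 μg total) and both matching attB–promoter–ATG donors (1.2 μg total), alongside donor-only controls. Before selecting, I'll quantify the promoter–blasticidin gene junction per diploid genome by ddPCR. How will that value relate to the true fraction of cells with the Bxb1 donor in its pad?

We can start by counting targets. Each cell has one blasticidin pad, so a correct integration creates one junction per diploid genome. Free donor carries the promoter and the empty pad carries the marker, but neither alone gives the amplicon. Our donor-only controls will reveal any background from leftover plasmid or integrase-independent joining.

Could the φC31 donor land in the Bxb1 pad? If the donors share a promoter, we might count that as a correct event. However, these integrases recognise different att sequences and are effectively orthogonal. Cross-reaction would have to reach an appreciable share of correct Bxb1 recombination to move our number, which is very unlikely. φC31 can also use genomic pseudo-sites, but those insertions would not put a promoter beside the blasticidin gene, so we would not count them.

So the value should approximately equal the true fraction of cells with the Bxb1 donor in its pad at harvest. With a two-copy reference, we divide junction concentration by half the reference concentration, and 0.02 junctions per diploid genome means about 2% of cells, with no further twofold correction. That includes cells that also filled the φC31 pad.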